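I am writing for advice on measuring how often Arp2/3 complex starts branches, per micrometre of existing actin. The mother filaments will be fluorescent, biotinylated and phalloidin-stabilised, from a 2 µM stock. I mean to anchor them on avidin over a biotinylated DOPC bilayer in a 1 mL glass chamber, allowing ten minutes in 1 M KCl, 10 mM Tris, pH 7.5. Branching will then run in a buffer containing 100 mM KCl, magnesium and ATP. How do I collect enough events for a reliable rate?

Loading in strong salt is a common way to limit unwanted sticking, but here it would leave you almost nothing to branch from. At pH 7.5, avidin-coated bilayers pick up very little biotinylated actin in 1 M KCl and become densely covered within minutes in 50 mM. Use 50 mM with your avidin. Molar KCl is appropriate for native streptavidin, and both levels serve for neutravidin.

Dilute your stock twentyfold in the low-salt Tris buffer and deliver 200 µL with a cut tip. Wait ten minutes, repeating if you need more filaments, then flush with five to ten chamber volumes of that buffer.

The point between 50 mM and 1 M at which avidin stops capturing actin isn't established. To load directly in branching buffer, you would first need to compare it with 50 mM, running a control blocked with free biotin for each.

Otherwise, count the mother filaments, introduce branching buffer without proteins, and count once more. If they detach, try neutravidin. If they stay, add the reaction proteins and divide new branches by mother filament length and elapsed time.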